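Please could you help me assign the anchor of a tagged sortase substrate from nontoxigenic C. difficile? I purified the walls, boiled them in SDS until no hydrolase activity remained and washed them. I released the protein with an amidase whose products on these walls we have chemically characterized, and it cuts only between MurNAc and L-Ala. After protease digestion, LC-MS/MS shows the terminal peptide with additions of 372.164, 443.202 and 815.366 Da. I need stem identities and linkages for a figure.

The usual approach is to predict stems from the enzyme's stated specificity, and its weakness is that an annotation may be wrong or cellular hydrolases may cut further. That matters when intact cells are treated with a presumed amidase such as CD27L, where stems can emerge without L-Ala. Your walls have no remaining hydrolase activity, and your enzyme's cut is established on this material. You can therefore build the stems from L-Ala as usual.

1. List the standard candidates. Positions 1 to 4 are L-Ala, D-Glu, meso-diaminopimelate (mDAP) and D-Ala, with Gly occasionally fourth. Include cross-linked dimers.

2. Calculate the protein's peptide as ending at the sorting-motif threonine. Add 71.0371 Da for each Ala, 129.0426 for each Glu, 172.0848 for each mDAP and 57.0215 for each Gly.

3. Match the additions. The 372.164 Da species is the tripeptide spanning positions 1–3. The 443.202 Da species is the tetrapeptide, and 815.366 Da fits a dimer containing one of each.

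4. Annotate the fragments. The tripeptide should lose 71.037 Da for its N-terminal alanine and 200.080 Da for Ala and Glu together. The tetrapeptide can also lose its C-terminal alanine as 89.048 Da. Use several consistent ions that cannot arise from the protein's own residues.

5. Establish the linkages. Threonine-containing y ions carrying just 172.085 Da extra show attachment through mDAP. The dimer's mass alone does not distinguish a 4→3 from a 3→3 cross-link, so inspect its fragments. Loss of a C-terminal alanine supports 3→3, because in the 4→3 form the only D-Ala sits within the bridge. Leave the linkage open if the ions are inconclusive.

6. Review neighboring signals, since related species may coelute. One that is about 18 Da heavier and easily sheds that mass may be a water adduct.

Draw every stem beginning with L-Ala, and note that the D and L assignments come from established wall chemistry.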